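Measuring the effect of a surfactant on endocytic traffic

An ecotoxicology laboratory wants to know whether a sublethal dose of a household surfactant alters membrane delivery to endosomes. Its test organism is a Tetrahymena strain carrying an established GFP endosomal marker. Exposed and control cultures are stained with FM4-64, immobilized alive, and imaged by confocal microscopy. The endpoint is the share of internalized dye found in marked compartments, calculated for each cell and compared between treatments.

Such data arise as FM4-64 enters with surface membrane and spreads through internal compartments, all of which can contribute to the measured total. Immobilized Tetrahymena may acquire additional dye-rich structures that appear to be multivesicular phagosomes. These become more frequent as a mount ages, particularly in polyethylene oxide (PEO). Scoring every outwardly healthy cell can therefore make unequal slide ages look like a treatment effect. The essential precaution is to measure only cells with few or none of these bodies.

1. Induce the marker just enough to see it. Lower food vacuole autofluorescence by incubating for two hours in 0.2% yeast extract with 0.003% iron EDTA.

2. Stain with 5 µM FM4-64 for five minutes, pellet, and resuspend. Add an equal volume of 6% PEO (900 kDa) immediately before mounting.

3. Follow a trial mount for stained, phagosome-sized bodies containing smaller vesicles, as distinct from ordinary food vacuoles and posterior endosome clusters. Establish one exclusion criterion and slide lifetime for both treatments.

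4. Image promptly and renew mounts frequently.

5. With GFP concealed, examine the full depth of each cell in the dye channel. Exclude affected cells entirely, because other traffic may be abnormal. Record exclusions and mount age.

6. Acquire both channels together in single planes and threshold them independently. For each channel, divide summed intensity in the intersection of the masks by summed intensity in its own mask.

Unmarked bodies holding half the measured dye would halve the endpoint, whereas marked or autofluorescent ones could inflate it. These expectations rest on qualitative descriptions, so graph overlap and exclusion rate against mount age. Investigate drift by comparing new and old mounts at the same interval after staining.

Compare exclusion rates between treatments and with untagged cells as well. Bodies present from the outset only in exposed cells may be a real response and should be reported. If that stress response becomes the subject of the work, the exclusion cannot be applied unchanged.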